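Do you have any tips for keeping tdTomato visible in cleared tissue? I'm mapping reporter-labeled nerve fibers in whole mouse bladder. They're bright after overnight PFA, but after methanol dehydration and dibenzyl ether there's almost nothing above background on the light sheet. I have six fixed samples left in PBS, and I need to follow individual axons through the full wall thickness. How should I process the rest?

I'd stain the tdTomato with an anti-RFP antibody and clear by iDISCO+. Methanol and dibenzyl ether quench the native fluorescence, but the protein remains detectable, and a far-red dye gives much better contrast for thin axons against autofluorescent detrusor. Try one bladder first, keeping the rest dark at 4°C in PBS with 0.02% azide.

1. Open the bladder and trim the fat so that antibody enters from both faces. Test your antibody on a small methanol-treated piece. Rockland's rabbit anti-RFP is a common choice.
2. Dehydrate through 20, 40, 60, 80 and 100% methanol, an hour each, then leave overnight in 2:1 dichloromethane and methanol.
3. Wash in methanol, bleach overnight at 4°C in 5% hydrogen peroxide in methanol, and rehydrate.
4. Permeabilize and block for one to two days each at 37°C in the standard iDISCO+ buffers.
5. Incubate in primary at about 1:500 for five to seven days at 37°C, wash for a day, then give Alexa Fluor 647 secondary at 1:500 for four to five days and wash again. Spin the secondary first to avoid speckles.
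6. Embed in 1% agarose for mounting, dehydrate, and treat with the dichloromethane mix for three hours. Follow with two 15-minute washes in pure dichloromethane, then dibenzyl ether in a full tube.

Image at about 1 µm per pixel or finer, with 1 to 2 µm steps, and check that fibers stay continuous in the middle of the wall. A bright surface with a dim center means poor penetration, so incubate longer or use an RFP nanobody.

If staining disappoints, or you want native signal, use CUBIC: three to five days in CUBIC-L at 37°C, then about two in CUBIC-R+. It preserves tdTomato well, though the tissue swells and your optics must suit an index near 1.52. Where axons cross too closely for the light sheet, image a cleared flat mount by confocal. Future bladders will be easier to trace if fixed gently distended.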